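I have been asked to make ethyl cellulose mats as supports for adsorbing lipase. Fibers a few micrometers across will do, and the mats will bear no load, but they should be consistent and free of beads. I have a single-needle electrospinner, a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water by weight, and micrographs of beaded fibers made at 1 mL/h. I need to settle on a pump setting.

My instinct is to stay slow, but that lets the tip dry, and a modest increase only worsens the jet. Stability can return at 100–150 mL/h, with the cone tucked inside the needle. There I expect porous, beadless microfibers, more even than these, instead of a wet deposit. I will ground the collector in the hood and spin downward at 1, 10, 30, 60, 100 and 150 mL/h, however bad the middle looks. This behavior has little independent confirmation, so I will keep the fastest steady rate that repeat runs and micrographs support.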